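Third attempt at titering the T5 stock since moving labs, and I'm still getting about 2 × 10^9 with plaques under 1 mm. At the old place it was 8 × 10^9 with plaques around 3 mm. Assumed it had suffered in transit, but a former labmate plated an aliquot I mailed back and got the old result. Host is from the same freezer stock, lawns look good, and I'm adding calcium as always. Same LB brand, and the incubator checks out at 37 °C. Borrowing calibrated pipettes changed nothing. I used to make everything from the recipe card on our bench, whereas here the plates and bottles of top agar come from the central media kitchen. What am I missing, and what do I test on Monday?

The kitchen's top agar is probably stiffer than yours was. A conventional 0.5 to 0.75% overlay can shrink plaques and lower the count severalfold compared with 0.3%, probably by slowing diffusion. Agarose can also reduce both, even at the same percentage. Your labmate's result shows that the stock is fine.

Get the old recipe card and compare it with the kitchen's, especially percentage, agar versus agarose, and salt. On Monday, make top agar and plates from the card, then test all four combinations of your own and the kitchen's in duplicate, using one dilution series, host culture and overlay volume.

- If large plaques follow your top agar, make your own or order it to that recipe. Without the card, start with 0.3% ordinary agar (3 g/L), plating 0.2 and 0.5% alongside to check that the count has leveled off by 0.3%. Repeated melting also concentrates agar, so use single-use aliquots.
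- If they follow your plates, the kitchen's are probably drier, thinner or harder. Pour about 25 to 30 mL each and use them fresh.
- If only the fully homemade combination works, both layers contribute, so replace both.

If the kitchen uses ordinary agar, add a plate with theirs diluted to 0.3% in warm LB, keeping calcium at your usual final concentration, since that may be the easiest permanent fix. Hold all top agar at about 48 °C. Let soft overlays set level for 30 minutes, longer for 0.2%, and incubate lid-up if they could slip.

If everything stays small, try half as many host cells and ask your labmate to send plates and top agar, which would expose a difference in water or agar brand.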